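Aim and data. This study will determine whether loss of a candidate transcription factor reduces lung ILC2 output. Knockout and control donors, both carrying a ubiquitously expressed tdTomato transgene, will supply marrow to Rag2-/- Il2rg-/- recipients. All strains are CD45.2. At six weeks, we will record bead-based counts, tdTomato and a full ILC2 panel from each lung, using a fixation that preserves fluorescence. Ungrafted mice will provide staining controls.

Analysis. A shared CD45 allele makes origin uncertain when grafts are unlabeled, because these hosts can retain Lineage- CD127+ lung cells, some Gata3-high. Our donors express tdTomato and the hosts do not, so that ambiguity does not arise. Such cells are reported inconsistently, and we will look for them while setting the reporter threshold on ungrafted mice.

We will count tdTomato+ Lineage- CD127+ Gata3-high RORγt- cells as donor-derived, establish maturity with ST2 and CD25, and compare mature cells per lung between genotypes without any correction for host cells.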